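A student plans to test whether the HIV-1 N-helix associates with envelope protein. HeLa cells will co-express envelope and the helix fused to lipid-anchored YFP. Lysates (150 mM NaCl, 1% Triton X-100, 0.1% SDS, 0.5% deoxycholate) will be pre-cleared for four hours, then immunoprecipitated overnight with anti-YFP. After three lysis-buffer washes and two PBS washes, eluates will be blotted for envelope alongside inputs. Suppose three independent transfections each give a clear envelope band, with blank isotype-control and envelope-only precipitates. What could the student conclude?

The obvious reading is that the N-helix associates with envelope. The band is reproducible, and the blank controls show that envelope is not simply binding the beads or the anti-YFP antibody.

Neither control tests whether envelope sticks to the anchored YFP itself. To explain a clear band, however, that contact would have to survive overnight incubation and three washes in Triton, deoxycholate and SDS. YFP is a compact, generally inert tag with no expected affinity for envelope, and this buffer disrupts weak contacts and largely dissolves membrane patches that might carry both proteins. The N-helix, by contrast, naturally packs against other gp41 helices. Tag binding is therefore an unlikely explanation, and anchored YFP without the helix would be the formal control for it.

The straightforward reading holds. The student can conclude that the N-helix fusion associates with envelope in these cell lysates, very probably through the helix. As with any co-immunoprecipitation, this places them in a shared complex without establishing direct contact.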